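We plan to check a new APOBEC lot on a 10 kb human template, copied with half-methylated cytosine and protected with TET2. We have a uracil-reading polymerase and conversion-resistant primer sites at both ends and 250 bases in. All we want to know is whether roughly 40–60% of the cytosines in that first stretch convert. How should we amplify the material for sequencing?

Uracil blocking the enzyme would be the usual concern, but yours reads it. The setup does resemble another problem: long, heavily altered templates can refuse to amplify from end to end, for an unknown reason. When whole 10 kb molecules are wanted after this conversion, 5-methyl-dCTP is included in the second PCR to overcome that.

Your material may well behave that way. However, it can only spoil an answer that depends on full-length copies, and yours is contained in the first 250 bases. Those show the same conversion whether or not the remainder could be copied.

Amplify that stretch with ordinary dNTPs and a normal short extension. Sequence many molecules, and at the original cytosine positions on the converted strand, excluding primer sites, divide the T calls by the total of C and T calls.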